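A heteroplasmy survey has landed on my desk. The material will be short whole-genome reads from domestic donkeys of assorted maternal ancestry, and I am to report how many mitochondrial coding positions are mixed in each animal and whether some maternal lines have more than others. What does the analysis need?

Ordinarily I would align everyone to the standard reference, but that manufactures a lineage difference. Donkeys have two deep mitochondrial clades, and identical reads yield far more mixed sites on the opposite clade's reference, even with deep coverage and strict filters. Matching the reference largely removes that gap. My first alignment will therefore serve to build consensuses and assign clades from a coding-region tree. Then I will map Clade A to MK982180 and Clade B to NC_001788 with identical settings, and count sites whose minor-base frequency is at least 0.15.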